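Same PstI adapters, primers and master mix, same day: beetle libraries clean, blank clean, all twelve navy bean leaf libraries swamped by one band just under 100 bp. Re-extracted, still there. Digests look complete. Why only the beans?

Most likely your primers are amplifying bean mitochondrial DNA, which can give a product near 90 bp, probably through partial annealing. That would survive both re-extraction and complete digestion. The runner-up is adapter dimer, favored if beans supply fewer ligatable PstI ends, though with full-length Illumina primers it usually runs nearer 120 to 130 bp.

Run the PCR on undigested bean DNA without adapters. If the band appears, destabilize partial matches with two-step cycling (95°C and 72°C, 20 seconds each, with full-length primers), a hot-start enzyme and minimal cycles. Also resuspend ground leaf in buffer with 0.5% Triton X-100 to release organelle DNA, spin at 200 g for 10 minutes and extract only the nuclear pellet. Should the band persist, clone and sequence it, then redesign the offending primer's 3′ end.

If the band needs adapters, titrate them down two- to tenfold and bead clean before PCR. Either way, two 0.9x bead cleanups may rescue your existing libraries.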